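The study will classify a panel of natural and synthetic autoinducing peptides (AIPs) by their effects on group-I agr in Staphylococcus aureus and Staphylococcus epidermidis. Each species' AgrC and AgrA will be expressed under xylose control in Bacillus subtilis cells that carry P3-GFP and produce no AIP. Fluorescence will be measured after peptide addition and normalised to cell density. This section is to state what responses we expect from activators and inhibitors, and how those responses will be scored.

We expect agonists to raise fluorescence, but we also expect some native inhibitors to do so. AIP-III, for example, inhibits group-I agr in S. aureus yet activates the corresponding receiver at 10 µM, though less than AIP-I does. Most inhibitors will not activate alone. Single additions would therefore mislabel some inhibitors and miss others, so scoring will follow five steps.

1. We will measure uninduced cells, induced cells, and induced cells with cognate AIP. The window is the third reading divided by the second. At 1% xylose, the S. aureus receiver should give only about twofold, with high background due mainly to basal AgrA activity.

2. If the window is narrow, we will first try less xylose. Known inhibitors will then be rechecked, because 0.1% xylose weakens most of them in B. subtilis carrying the whole S. aureus agr operon.

3. Every peptide, including each apparent activator, will be tested both alone and against cognate AIP. Classification rests chiefly on this pair of readings. For S. epidermidis, we will use 1 µM candidate against 200 nM of its AIP-I in tryptic soy broth with 0.01% xylose, read at 24 hours. That setup, with its own agr proteins and P3 promoter, gives a window above thirtyfold and will be adopted whole. For S. aureus, we will first verify that known inhibitors compete in the receiver, since AIP-III fails to inhibit the AIP-producing whole-operon strain.

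4. A peptide that raises signal alone without lowering the cognate response will be a candidate agonist. One that lowers the cognate response will be a candidate inhibitor, noted as a possible partial agonist in that reporter if it also activates alone. One that does neither will be inactive at that dose.

5. Important calls will be repeated in a native-species reporter. We will report a native activator only when both competition and that confirmation support it.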